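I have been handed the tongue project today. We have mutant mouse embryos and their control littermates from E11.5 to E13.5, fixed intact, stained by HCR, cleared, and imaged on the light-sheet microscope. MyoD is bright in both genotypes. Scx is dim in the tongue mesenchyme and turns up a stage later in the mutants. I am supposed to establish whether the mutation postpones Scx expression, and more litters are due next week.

Ordinarily I would score the first positive volume for each genotype, but that dates when Scx becomes visible in a whole mount. A mutant that starts on time at a lower level could look delayed. Clearing helps light get through, yet it cannot reveal transcripts that were never labeled.

Could I use the limbs as a control, or double the probe? Neither would tell me that a dark tongue lacks Scx.

So I need next week's heads unfixed. I will stage them morphologically, freeze them in OCT, and cut the entire tongue at 16 µm. The slides get 15 minutes in cold 4% paraformaldehyde, an ethanol series, and both probe sets, with Scx in a low-autofluorescence channel. I will hold the confocal settings constant and accept only signal above no-probe background in neighboring sections from several embryos. For each genotype, I will keep going younger until the tongue is negative.

The evidence for missed facial expression is narrow, so comparing the two preparations at matched stages will be my check. The light-sheet volumes can still supply the anatomy.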